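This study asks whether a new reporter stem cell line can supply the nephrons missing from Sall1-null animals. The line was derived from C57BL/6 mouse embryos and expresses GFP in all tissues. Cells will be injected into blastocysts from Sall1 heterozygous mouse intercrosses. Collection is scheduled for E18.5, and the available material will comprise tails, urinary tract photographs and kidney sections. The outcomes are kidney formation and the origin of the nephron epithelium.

Collect at E18.5 as scheduled and assess differentiation directly in sections. An earlier harvest is needed when rat cells are placed in mouse embryos, because the rat contribution required for kidneys, roughly 30–40% of tail cells, appears to prevent survival beyond E14.5. Here both donor and host are mice. That deadline does not apply, and late fetuses offer more developed nephrons without organ culture.

For each litter, record live fetuses, dead fetuses and resorptions. Measure the GFP fraction in each tail and genotype sorted GFP-negative cells, so that donor alleles cannot disguise a null host. Score kidney number and size blind to genotype.

The primary outcome is the number of live null chimeras with at least one kidney divided by all live null chimeras, reported with a confidence interval and alongside donor contribution. Non-null littermates provide the size reference.

Stain sections for WT1 and LTL together with GFP. Successful complementation should give donor-derived podocytes and proximal tubules. Collecting ducts and stroma may remain mixed, because Sall1 loss does not vacate those lineages.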